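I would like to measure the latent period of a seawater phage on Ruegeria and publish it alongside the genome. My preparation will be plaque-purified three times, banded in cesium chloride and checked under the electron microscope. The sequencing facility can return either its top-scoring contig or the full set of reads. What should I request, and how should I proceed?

Request all reads, from nuclease-treated, purified particles of your assay stock. Assemble the clean reads de novo, count complete viral genomes and map the reads back. Picking, banding and microscopy can miss a second, dissimilar genome. That is known from only one cyanophage stock, so check whether it applies to your marine isolate. If several genomes appear, run PCR specific to each on single-plaque lysates and uninfected Ruegeria. Publish the latent period as the stock's unless one genome accounts for the viral reads without consistently mixed bases.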